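A cell biologist would assume that a normal extract means normal signalling. Yet kidney cells lacking the protein Rac1 overactivate a contraction regulator just before division. In an ordinary culture, cells at other stages swamp that excess.

A psychologist might likewise blame general forgetting when people find fewer rewards once a demonstration is hidden. But a minority, for unknown reasons, copy every demonstrated choice, failures included, remembering each location. In both cases, pooling disguises a strong change in some members.

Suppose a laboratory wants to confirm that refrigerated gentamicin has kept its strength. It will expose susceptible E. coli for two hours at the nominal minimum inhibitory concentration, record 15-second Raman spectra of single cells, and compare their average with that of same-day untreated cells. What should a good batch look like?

This average also merges individuals, so unresponsive bacteria will dilute the signal as the other kidney cells do. Only about half respond at this dose. Gentamicin adds a complication that neither example predicts: some responders gain nucleic-acid signal and lose protein signal, while others do the reverse. Expect a good batch to give a feeble average, and risk being discarded.

With responders on both sides of normal, no straight dividing line can isolate them either. Subtract the control mean from each spectrum, and classify each cell with a nonlinear model trained on untreated cells and cells inhibited by fresh drug. Let five cells vote at each doubling concentration. A good batch should flip the majority to "effect" within about one doubling of fresh stock.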